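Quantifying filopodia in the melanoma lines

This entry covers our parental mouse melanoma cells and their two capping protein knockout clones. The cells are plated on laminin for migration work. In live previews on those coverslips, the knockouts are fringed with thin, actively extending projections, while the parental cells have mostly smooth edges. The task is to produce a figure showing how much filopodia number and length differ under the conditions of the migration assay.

A rushed count from one focal plane at the parental exposure would probably understate the difference, because raised filopodia would be missed and bright ones would merge. The coating itself needs no change. Extra surfaces are called for when strong adhesion may be hiding filopodia, as in knockout fibroblasts that fill with stress fibers on fibronectin. Our knockouts already extend plenty on laminin, so follow the standard procedure.

1. Coat all coverslips with the same laminin batch, following the migration protocol. The figure should describe the conditions under which the cells migrate.
2. Seed the parental line and both clones at low density in the same medium. Free edges are needed for counting, and a second clone guards against clonal quirks.
3. Allow every line the same time to attach and spread, since protrusions change as cells settle.
4. Fix for 20 minutes in prewarmed 4% paraformaldehyde, adding it down the side of the well. Rough handling breaks fine projections.
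5. Permeabilize and stain all samples with one phalloidin mixture, so that thin structures are equally detectable in each.
6. Set the confocal exposure on the knockouts, then confirm that parental edges remain visible. Expect roughly four to five times as much filamentous actin in the knockouts, which can easily saturate the detector.
7. Collect full stacks from fields chosen without regard to cell shape, and project them. This captures lifted filopodia and avoids favoring spectacular cells.
8. Using coded files, count filopodia per cell and trace each from the cell margin to its tip. A fixed rule keeps different scorers comparable.
9. Repeat on separate days and subtract each day's parental mean from each clone's mean. Cells that share a coverslip are not independent replicates.
10. Present the differences with their uncertainty, and state in the legend that the cells were on laminin, because that is the condition the numbers describe.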